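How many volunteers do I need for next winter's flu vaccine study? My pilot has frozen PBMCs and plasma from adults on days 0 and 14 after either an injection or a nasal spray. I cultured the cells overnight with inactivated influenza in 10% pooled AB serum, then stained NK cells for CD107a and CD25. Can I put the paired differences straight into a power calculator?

Best answer: Fix the endpoint first, or you may size the study around a change your assay barely detects. Pooled adult serum contains anti-influenza IgG that raises both markers before vaccination. CD25 also requires type I interferon, but not detectably IL-2, so it reports T cell help poorly.

Rerun the pilot in two parts:

1. For antibody effects, test each volunteer's day 0 and day 14 plasma on their day 0 cells, reading CD107a after six hours with split antigen. Keep vaccine types separate, since a rise is plausible after injection but not expected after spray.
2. For cellular effects, deplete part of your serum lot with protein G and confirm by ELISA. Culture both visits for 18 hours in 10% intact or depleted serum. Measure IFN-γ, which depends on IL-2 and survives depletion. Stratify by cytomegalovirus status, because seropositive donors gain little.

Subtract no-antigen controls, then calculate day 14 minus day 0. For 80% power at two-sided 5% significance, each group needs roughly 8 × (SD of differences / mean difference)² volunteers.

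Laboratories disagree, and post-vaccination plasma can even lower CD107a, so verify both effects before recruiting.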